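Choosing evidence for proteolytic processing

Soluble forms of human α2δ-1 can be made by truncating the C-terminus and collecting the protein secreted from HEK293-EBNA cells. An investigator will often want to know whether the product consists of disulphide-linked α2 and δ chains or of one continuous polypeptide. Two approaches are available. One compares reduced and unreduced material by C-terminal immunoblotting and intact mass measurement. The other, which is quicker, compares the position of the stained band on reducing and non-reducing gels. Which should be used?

The blot and mass comparison is the right choice, because band position gives the wrong answer for this protein. Reduction lowers its apparent size by some 20 kDa, a persuasive imitation of δ release, although most molecules are uncut. What produces this change in mobility is not known.

A large chain that has really parted from δ must lack the original C-terminus and must weigh less. To test the first requirement, probe equally heated samples, with and without DTT, for δ or a C-terminal tag, keeping products of 10–25 kDa on the gel. Signal remaining in the shifted band marks single-chain protein, and signal transferred to a small band marks cleavage. An N-terminal tag cannot distinguish them.

To test the second, hold the protein in PBS with or without 10 mM DTT overnight at 4 °C. After desalting, record linear-mode MALDI-TOF spectra in sinapinic acid. The reference for the reduced sample is its unreduced partner, since the sequence mass omits glycans.

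Use the ordinary gel to judge rough purity, and require both losses before assigning a two-chain structure.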